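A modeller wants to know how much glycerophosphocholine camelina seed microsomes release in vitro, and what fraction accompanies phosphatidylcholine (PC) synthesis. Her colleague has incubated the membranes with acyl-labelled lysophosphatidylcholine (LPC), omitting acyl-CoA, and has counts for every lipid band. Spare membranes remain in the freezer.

Use incubations where added LPC, A, matches measured endogenous LPC, E, repeating them if necessary. Excess can redirect label from PC to fatty acid, which arithmetic cannot undo. Evidence for this is sparse, so compare several doses.

Assuming the pools mix and react alike, specific activity becomes S = stock value × A/(A + E).

Hydrolysis releases one glycerophosphocholine per chain, so fatty acid counts, H, represent H/S nmol. Transacylation releases one per two chains, so counts in PC plus its probable derivative diacylglycerol, T, represent T/(2S). Add these for the total. Transacylation's fraction is therefore (T/2)/(T/2 + H).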